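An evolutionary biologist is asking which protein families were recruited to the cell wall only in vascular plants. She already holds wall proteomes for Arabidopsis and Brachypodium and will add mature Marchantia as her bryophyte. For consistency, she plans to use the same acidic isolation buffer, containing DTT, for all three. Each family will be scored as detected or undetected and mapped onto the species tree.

Trace how a zero enters her table. Either the family is missing from the wall, or its members escaped recovery or recognition. Phenolics oxidized during grinding can cause the second kind of zero by binding to proteins. Mature Marchantia darkens heavily under conditions that leave the other two plants clean, despite having about the same phenolic content as Brachypodium. Identical buffers could thus cause unequal losses that look like vascular plant innovations.

It follows that she must control oxidation in the liverwort. Gel filtration cannot strip out the dark material once formed, and DTT is insufficient, probably because its thiols are almost entirely protonated in acid. The reductant TCEP retains its activity at low pH.

She should have 10 mM TCEP, 20 mM DTT and roughly 1% PVPP in the grinding medium, freshly mixed and returned to pH 4.6, before any thallus is broken.

How many identifications this saves is unknown. Before scoring, she should verify tan extracts, reproducible bands and roughly 30–45% predicted wall proteins. Apparent absences remain provisional, since salts also miss covalently linked proteins.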